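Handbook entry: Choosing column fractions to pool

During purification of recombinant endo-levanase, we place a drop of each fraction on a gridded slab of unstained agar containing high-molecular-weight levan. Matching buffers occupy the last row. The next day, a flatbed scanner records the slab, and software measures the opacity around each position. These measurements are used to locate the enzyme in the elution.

1. Flag opacity changes in both directions relative to buffer. Even without cells, partial digestion can cloud levan agar, so a clearing-only threshold may discard active fractions.

2. Inspect centres and rims separately, because concentrated enzyme can give a clear centre with a turbid border, which averaging may hide.

3. Before pooling, melt plugs from flagged zones at 100°C and run thin-layer chromatography. Look for an oligosaccharide ladder absent from buffer spots and untouched agar. This check matters because the relationship between dose and appearance is not established.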